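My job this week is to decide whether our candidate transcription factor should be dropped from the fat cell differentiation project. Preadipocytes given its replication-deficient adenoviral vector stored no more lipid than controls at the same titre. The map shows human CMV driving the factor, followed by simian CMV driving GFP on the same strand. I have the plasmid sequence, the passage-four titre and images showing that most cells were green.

I cannot reject the factor until I know the cells received it. Human and simian CMV can recombine even at roughly 61% identity, stripping the intervening gene from nearly all genomes within three passages and leaving GFP working. How often this happens across constructs is uncertain, so I will use qPCR to divide the factor-to-backbone ratio in our stock by that in the plasmid. If the result is well below one, I will remake the vector with CMV and an unrelated promoter, EF1α, verify it and repeat the differentiation before deciding.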